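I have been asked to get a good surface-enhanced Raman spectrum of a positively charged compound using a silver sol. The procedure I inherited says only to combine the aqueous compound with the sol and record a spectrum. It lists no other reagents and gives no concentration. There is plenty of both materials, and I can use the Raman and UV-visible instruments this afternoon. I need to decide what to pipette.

My instinct is to saturate the silver, but my compound also has to aggregate it, so more could give less. With berberine on hydroxylamine-reduced silver, signal is best around 1 µM, drops severalfold by 10 µM and vanishes at 0.1 µM. My system may differ. I will try 0.1, 1, 10 and 100 µM in fresh portions, compare one band's area at equal mixture age, and refine around the winner. The strongest aggregate extinction band, around 700 nm, will guide me. Neither seeing aggregates nor calculating a monolayer would pinpoint the dose.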